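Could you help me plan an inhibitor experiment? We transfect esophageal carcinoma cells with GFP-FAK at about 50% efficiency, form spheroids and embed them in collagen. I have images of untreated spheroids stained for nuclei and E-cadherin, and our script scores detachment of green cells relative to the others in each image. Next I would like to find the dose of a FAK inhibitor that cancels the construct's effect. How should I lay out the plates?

Images like yours arise when a plasmid reaches only some cells, which then aggregate with the rest and share junctions, collagen and medium. With FAK, detachment and weakened E-cadherin can appear mainly in the nongreen cells. Your script could therefore call FAK protective, and make a working inhibitor seem to encourage escape.

1. At every dose, including vehicle, plate GFP-FAK and GFP-only spheroids in different wells, matched for size and efficiency. Everything else depends on this pairing.
2. Have the script report the detached fraction for all cells, green cells and nongreen cells.
3. Subtract the corresponding GFP-only fraction at the same dose, separately for each transfection. Let pilot variability set the replicate number.
4. Confirm an overall effect in vehicle. Then choose the lowest nontoxic dose that brings that difference close to zero, checking that neither subgroup retains an excess.
5. Include wells where labeled, never-transfected cells are mixed with either transfectant, and score those cells. The FAK neighbor effect rests mostly on descriptive imaging, and this distinguishes it from plasmid loss.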